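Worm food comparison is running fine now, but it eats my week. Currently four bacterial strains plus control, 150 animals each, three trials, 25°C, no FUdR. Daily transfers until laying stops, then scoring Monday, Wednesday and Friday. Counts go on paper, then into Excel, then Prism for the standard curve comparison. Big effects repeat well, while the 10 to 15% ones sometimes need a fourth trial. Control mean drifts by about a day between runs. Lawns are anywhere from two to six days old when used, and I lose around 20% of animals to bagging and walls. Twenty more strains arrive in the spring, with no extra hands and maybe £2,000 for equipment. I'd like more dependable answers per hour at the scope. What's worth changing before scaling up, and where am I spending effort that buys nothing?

Check your test first. In fertile worms at 25°C, diet often changes mortality mainly before about day 10 of adulthood. The curves then converge, so logrank can miss a 10 to 15% gain. This varies by food, so look for that shape in your existing trials. If it recurs, prespecify the early-weighted Wilcoxon test (Gehan-Breslow-Wilcoxon in Prism) and report logrank alongside, never just whichever is smaller. Label any reanalysis post hoc.

Next, fix lawn age. Two to six days is a lot of variation when food is the treatment, so seed on a schedule and use lawns of one age, say 48 hours, at every transfer.

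The effort buying least is 150 animals per trial. Your one-day drift is ordinary, but extra worms can't average out differences between runs. Screen the new strains twice with about 60 animals on three plates, in staggered batches of five to seven strains, each with a double-sized control. That will find large effects but miss some small ones. Confirm only those you'd pursue, in three fresh trials of about 100. Fix that number beforehand, since adding a fourth when results are borderline inflates false positives.

At 25°C, a temperature-sensitive sterile background such as fer-15; fem-1 removes most transfers and the bagging, but may also remove diet effects. Check it against your existing four foods first, and confirm hits in wild type. I'd still avoid FUdR, because bacterial metabolism alters its effects. Losing 20% is tolerable, though central lawns reduce wall losses, and bagging should be recorded by diet in case it biases the comparison.

Keep Monday, Wednesday and Friday scoring, as daily checks add little precision. Drop the paper and enter counts for coded plates directly into one sheet. One reusable R script will replace the reformatting for Prism. Compare each food with its control using `survdiff(Surv(day, dead) ~ food + strata(trial), data = pair, rho = 1)` for Wilcoxon and `rho = 0` for logrank, correcting for multiple comparisons. Report the difference in mean lifespan with its confidence interval, since a hazard ratio averages away early effects, and look at each trial's effect for consistency.

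Spend the money on a tablet, a repeating pipette and an incubator temperature logger, with the rest on poured plates if you can get them. Automated scoring on that budget would probably cost you more time than it saves by spring.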